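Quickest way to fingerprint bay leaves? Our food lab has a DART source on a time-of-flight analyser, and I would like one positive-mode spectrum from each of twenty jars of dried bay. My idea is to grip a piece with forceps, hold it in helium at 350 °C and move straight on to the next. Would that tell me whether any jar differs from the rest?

Those spectra could credit one jar with another's ions. Bare dried leaf suffers heat damage and sheds into the interface on a DART-Orbitrap, and your source treats leaves the same way.

Fold a 7 cm filter-paper disc in half twice, tuck 10 mg of bay into the point and clamp it closed. This prevents visible debris and heat damage. Most ions will lose signal-to-noise, by as much as about two-thirds, but accept that cost. Give each jar a fresh cone, fix its tip on the gas axis and acquire for 30 seconds at 350 °C.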